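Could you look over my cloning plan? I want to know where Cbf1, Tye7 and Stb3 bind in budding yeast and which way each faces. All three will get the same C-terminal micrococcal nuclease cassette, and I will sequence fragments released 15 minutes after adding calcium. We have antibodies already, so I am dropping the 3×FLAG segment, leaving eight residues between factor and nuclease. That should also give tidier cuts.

Keep the 3×FLAG between factor and nuclease, for about 33 linker residues. Eight need not sharpen anything and can abolish cutting, probably when the tagged end sits far from DNA. The evidence covers few proteins, so test any short version beside the long one for each factor.

For direction, tag the terminus nearest the DNA. If both flanks are cut equally, try the other end.

Call sites at about 30 seconds, and read orientation at strong motifs in that sample. Late peaks with poor motifs may be nonspecific and need independent validation.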